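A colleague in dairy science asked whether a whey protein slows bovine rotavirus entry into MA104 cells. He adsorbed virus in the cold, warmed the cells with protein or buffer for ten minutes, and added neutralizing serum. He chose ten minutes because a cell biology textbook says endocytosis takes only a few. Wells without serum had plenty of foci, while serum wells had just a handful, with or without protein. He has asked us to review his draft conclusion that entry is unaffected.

Reporting no effect would mistake an insensitive assay for an inactive protein. The buffer controls had hardly any foci after serum, so there was almost nothing for the protein to reduce.

The likely fault is the interval. The time a virus needs to become resistant to added antibody depends on the reagent as well as on uptake. Even an uncoating time provides no ceiling. Astrovirus releases half its genomes in under an hour but can need around two hours for half-escape from serum. Metapneumovirus, by contrast, can escape within minutes. Neither supplies a number for rotavirus, and the reason for the long lag is unproven, so he must measure his own system.

1. Settle on one serum dilution, incubation length and temperature. Changing any of them later means repeating the calibration.
2. Apply serum to cells that have not yet been warmed. Nearly all foci should disappear. If many remain, suspect insufficient antibody or plates that warmed during handling.
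3. Leave out the whey protein and run buffer alone, adding serum after 5, 10, 20, 30, 60, 120, 180 and 240 minutes. Include serum-free partner wells. This curve is the essential repair.
4. At each time, divide the serum count by its partner count. Go later if the values keep increasing, or earlier if the first is already above one half.
5. Interpolate between the two times on either side of one half.
6. Repeat the comparison of protein and buffer at that interval, giving each its own serum-free denominator. Slower entry will appear as a smaller surviving share.

If he finds a delay, he should measure its fold change with full curves and check it in an assay that uses no neutralizing antibody. To claim an actual internalization time, he would need to inactivate surface virus chemically or biochemically, without antibodies.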